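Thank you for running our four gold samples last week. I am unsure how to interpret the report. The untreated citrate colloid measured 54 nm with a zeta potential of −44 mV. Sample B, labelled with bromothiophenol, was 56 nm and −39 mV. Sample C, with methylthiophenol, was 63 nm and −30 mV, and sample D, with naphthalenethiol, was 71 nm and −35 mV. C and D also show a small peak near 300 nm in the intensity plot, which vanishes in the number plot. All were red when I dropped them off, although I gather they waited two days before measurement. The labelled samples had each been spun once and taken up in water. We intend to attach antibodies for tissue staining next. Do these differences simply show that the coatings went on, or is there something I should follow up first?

The results are consistent with the coatings going on, but C and D also show signs of slight aggregation, which I'd check before adding antibody. B looks ready to use.

These thiols form a layer under about 1 nm thick, so they should add only around 2 nm to the diameter, as in B. Increases of 9 and 17 nm, together with the 300 nm peak, point to some clustering. That peak vanishes in the number plot because large objects scatter disproportionately, so large clusters are rare, although dimers and trimers can hide in the main peak. The less negative zeta potentials fit thiol replacing citrate, but don't prove it.

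That negative charge keeps the gold dispersed, and thiophenols with electron-withdrawing groups tend to preserve more of it. Assuming yours are the para isomers, this fits B (withdrawing bromo) faring better than C (weakly donating methyl). D clusters more despite keeping more charge than C, so its larger hydrophobic rings may also contribute.

The quickest check is to compare UV-visible spectra of fresh preparations before labelling, after labelling, after spinning and two days later. Look for a shoulder or rising absorbance at 650 to 800 nm, since mildly aggregated gold still looks red. When it appears tells you the likely cause:

- If it follows labelling, the reporter has probably displaced too much citrate, which is my best bet. Try half and a quarter of the dose, added with rapid stirring, keeping ethanol below about 1%.
- If it follows the spin, use less force, around 2,500 to 3,000 g for 15 minutes, and resuspend promptly.
- If it only develops on standing, attach the antibody and block on the day you label.

Take a Raman spectrum of each washed sample too, as the reporter's bands are direct evidence of coating. Don't choose on brightness alone, because clusters give disproportionately strong signals and can cause speckled, uneven tissue staining.

If fresh C and D show no shoulder, go ahead. If clustering persists, try 4-nitrothiophenol and 4-cyanothiophenol, which have strongly withdrawing groups and distinct bands. To keep your present reporters, add a thiol PEG stabiliser during labelling, including some carboxyl-terminated PEG, and couple the antibody with EDC/NHS. Repeat the sizing on the day of conjugation, when a further 10 to 20 nm from antibody is normal provided the 300 nm peak doesn't grow.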